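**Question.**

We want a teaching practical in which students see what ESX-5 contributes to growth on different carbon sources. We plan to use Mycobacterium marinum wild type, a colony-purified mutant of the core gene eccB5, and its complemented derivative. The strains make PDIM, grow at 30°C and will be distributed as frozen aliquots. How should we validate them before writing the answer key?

**Best answer.** Start from the fact that your mutant grows without a system that its species normally requires. Cultivation under a severe disadvantage hands the culture to any variant that gets around it. Virologists see a version of this when integrated HIV reporter copies fade from dividing T cells, probably because cells with silent copies outbreed those expressing them.

Your mutant's isolation was such a contest, and cells with leaky outer membranes are the ones known to survive it. Nutrients may slip in through the leak, so your answer key could understate what ESX-5 does, or credit it with somebody's accidental mutation.

PDIM production cannot validate these stocks, because loss of that lipid is only one way to become permeable. Check ampicillin sensitivity in the exact parent and both derivatives together. Dilute each culture from an OD600 of 1.0 tenfold into 0.5% agar, pour 10 ml onto 7H10, and add a disc holding 200 µg ampicillin and 25 µg clavulanic acid. Compare triplicate inhibition areas. If hypersensitivity outlasts complementation, and PE_PGRS secretion has returned, the background is likely defective. Say so in the key, and have students attribute only the reversible differences to eccB5.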